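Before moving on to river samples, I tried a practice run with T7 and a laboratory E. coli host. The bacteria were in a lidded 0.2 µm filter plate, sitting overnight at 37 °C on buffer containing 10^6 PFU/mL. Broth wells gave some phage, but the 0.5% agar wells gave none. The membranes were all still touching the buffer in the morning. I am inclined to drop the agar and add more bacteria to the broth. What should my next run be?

Keep the agar and change the cover. Your pattern fits liquid loss under a loose lid, which happens even when membranes stay in contact with the buffer. It reduces broth yields and can abolish recovery from agar. Extra bacteria will not correct it.

Prepare two matching plates without underdrains. Include broth, agar and host-free wells, using 1 mM CaCl2 and, where seeded, roughly 10^5 CFU/mL. Leave one plate lidded. On the other, stick adhesive PCR film tightly to all the rims, sparing the membranes any pressure. T7 needs neither venting nor an upward flow to get in and multiply.

Place each on spiked buffer in a covered, Parafilm-wrapped tray. Give them an hour of gentle shaking and a night at 37 °C, then check the volumes. Resuspend agar with 100 µL of phage buffer, filter, and titre.

Calculate recovery as well titre divided by reservoir titre. Under film, look for about one without hosts and far more with them. Evidence across phages is limited, so let this pair of plates confirm the diagnosis.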